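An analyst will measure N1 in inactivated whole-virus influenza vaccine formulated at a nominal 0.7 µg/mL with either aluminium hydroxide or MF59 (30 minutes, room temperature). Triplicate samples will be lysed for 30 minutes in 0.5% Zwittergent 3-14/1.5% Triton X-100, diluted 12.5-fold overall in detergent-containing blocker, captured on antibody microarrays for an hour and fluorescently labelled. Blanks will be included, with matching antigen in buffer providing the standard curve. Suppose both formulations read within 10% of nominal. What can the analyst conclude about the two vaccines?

This kind of capture assay is built around antigen in plain buffer, and it relies on detergent freeing neuraminidase so that it reaches the antibodies as the standard does. Your adjuvants could upset that. Aluminium hydroxide can retain adsorbed protein, while MF59 adds oil and surfactant that could take up detergent or affect binding.

However, retention or blocked binding would give low readings, and you are supposing recovery within 10% of a known input. To conceal a substantial loss, each adjuvant would need to add an almost equal positive signal. That is unlikely for two such different materials, especially with clean blanks, a 12.5-fold dilution to about 56 ng/mL, and washing before imaging. Your buffer standards are the right comparison for exposing this kind of interference.

The method also relies on the antigen remaining extractable. Binding to aluminium hydroxide can strengthen with storage, so a 30-minute mixture may be easier to recover than an aged product. That limits how far you extend the result, but does not weaken it for these samples.

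You can conclude that both freshly prepared vaccines contain about the nominal 0.7 µg/mL of antibody-recognisable N1, and that neither adjuvant materially interferes with its measurement under these conditions. No separate desorption step or adjuvant-matched curve appears necessary here. The result establishes comparable antigen content, while immunogenicity and recovery after long storage would need their own measurements.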